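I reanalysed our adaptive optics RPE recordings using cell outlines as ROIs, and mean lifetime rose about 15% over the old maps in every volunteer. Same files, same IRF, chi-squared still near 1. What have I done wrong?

Probably nothing. In dim RPE recordings, pooling each cell's photons can give longer lifetimes than pixel fits, possibly because sparse decays underrepresent the slow tail. Chi-squared can sit near 1 either way. The offset depends on photon count and fitting method and doesn't appear everywhere, so confirm it in your data.

I'd check these in order on one recording:

1. Test the photon count. Randomly split one cell's photons into decays with your old counts per fit, including any binning, then fit and average them. If the lifetime drops back to the old value, you have your explanation and should keep the ROI values.

2. Compare the averaging. Both analyses need the same definition of mean lifetime, since intensity weighting reads longer than amplitude weighting. Pooling also favours bright pixels, so weight the old map by brightness within the same outlines, which also matches the tissue sampled.

3. Compare the fit settings. Shift, background, fit window and fixed parameters can change between pixel and ROI modes. Match them and refit.

If it's still unclear, simulate decays with known lifetimes using your IRF and background, and see which method recovers them. Inspect the pooled residuals too, as extra photons can reveal a missing component.

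For future maps, use maximum likelihood fitting or more binning, though an offset may remain. Analyse every volunteer the same way and report photons per fit, so that dimmer eyes don't masquerade as having shorter lifetimes. Compare individual cells using phasor coordinates, since fit components can repeat poorly even after pooling.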